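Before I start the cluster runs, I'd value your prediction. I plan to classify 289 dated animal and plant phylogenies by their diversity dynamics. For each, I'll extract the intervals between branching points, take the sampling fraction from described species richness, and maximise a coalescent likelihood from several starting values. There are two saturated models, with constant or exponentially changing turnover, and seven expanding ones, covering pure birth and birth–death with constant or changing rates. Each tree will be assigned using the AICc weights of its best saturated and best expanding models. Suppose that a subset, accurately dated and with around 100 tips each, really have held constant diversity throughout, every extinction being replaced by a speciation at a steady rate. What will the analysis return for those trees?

With constant richness and steady replacement, each pair of lineages coalesces at a constant rate, proportional to turnover divided by richness. The resulting trees have many very recent splits and a few long, deep branches. The constant-turnover saturated model describes this process with one free parameter.

The first concern is that an expanding model can imitate it. As extinction approaches speciation, a birth–death model approaches constant diversity and reaches essentially the same likelihood. It needs at least one extra parameter, however, costing about 2.1 AICc units at 100 tips. When the fits are equal, the saturated model therefore receives about 0.74 of the weight in the two-model comparison. This limits the strength of support without reversing it. Constant-rate pure birth avoids the penalty, but fits such a concentration of recent nodes very badly.

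The second concern is that seven expanding models have more opportunities to fit noise than two saturated ones. The deepest coalescent intervals are highly variable, and a tree with unusually short ones will resemble a growing clade. Exponentially changing turnover can also produce the same coalescence curve as exponential growth, so some of these trees will be near ties. Nevertheless, a rival must gain more than about one log-likelihood unit per extra parameter, and the expanding models are strongly overlapping alternatives. As a rough estimate, that might happen for one or two trees in ten.

Most of these trees should therefore be correctly classified as saturated, usually with constant turnover as the best model. Support will be modest, typically around 0.6–0.75 against the best expanding model, whose fitted extinction will be close to speciation. A minority will tie or tip towards expansion by chance. The runs can go ahead as planned for this purpose, with those moderate weights understood as the expected result for truly constant diversity.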